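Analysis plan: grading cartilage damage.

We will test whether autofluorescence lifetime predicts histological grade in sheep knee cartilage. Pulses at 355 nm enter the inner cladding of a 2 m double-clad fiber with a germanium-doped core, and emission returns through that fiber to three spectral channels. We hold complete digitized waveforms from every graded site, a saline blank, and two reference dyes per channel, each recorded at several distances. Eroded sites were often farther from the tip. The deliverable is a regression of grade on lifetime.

The regression depends chiefly on excluding the fiber's own fluorescence before lifetimes are calculated. This background overlaps the cartilage spectrum and passes the filters. However, with a cladding launch it comes mainly from the input end, forming an early burst. Cartilage emission arrives one round trip later, at Δt = 2nL/c, where n is the group index, L is the fiber length, and c is the speed of light. Here that is about 20 ns.

A whole-waveform centroid would shift earlier by roughly fΔt, where f is the burst's share of the integrated signal. A 10% share would cost about 2 ns. Distant, eroded sites return less light and would shift most, creating a false association with grade.

In each channel, we will proceed as follows.

1. We will overlay saline and cartilage records and identify the later pulse that appears only with cartilage.
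2. We will open a time gate in the preceding valley, retaining the entire rising edge and five to seven lifetimes of decay.
3. We will confirm that the burst does not saturate the detector and that saline is flat within the gate. Any remaining tail will be removed by subtracting the blank.
4. We will subtract the constant baseline and calculate the gated centroid, ΣtI(t)/ΣI(t), where I(t) is the signal at time t.
5. We will obtain t₀ by subtracting the first dye's known lifetime from its gated centroid. Each site's intensity-weighted mean lifetime is its centroid minus t₀.
6. We will verify that the second dye gives its accepted lifetime at every distance.
7. We will then fit an ordinal regression of grade on lifetime, with animal as a random effect.

Evidence for this separation is limited, so the checks are mandatory. Fluorescent adhesive at the tip would survive gating and appear as a delayed pulse in saline.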